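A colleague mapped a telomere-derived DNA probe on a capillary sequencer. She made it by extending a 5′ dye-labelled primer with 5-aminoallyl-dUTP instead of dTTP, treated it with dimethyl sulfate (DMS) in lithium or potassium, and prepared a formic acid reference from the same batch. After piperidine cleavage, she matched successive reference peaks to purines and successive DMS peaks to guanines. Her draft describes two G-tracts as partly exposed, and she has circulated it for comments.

The peaks need reassigning before that conclusion can stand. Aminoallyl-dU (X) is cleaved in both reactions, and a capillary detects the resulting fragments just as a gel does. Her matching omits them, so each X peak takes the next expected residue's name and moves subsequent calls toward the 3′ end. The supposedly exposed guanines may be neighbouring X residues.

She should rebuild the peak table with A, G and X for formic acid, and G and X for DMS. She should then align it on a distinctive group of peaks, separate G from X by sequence, and confirm that the reference peak count fits throughout the resolved window. After baseline subtraction and normalisation to total trace signal, she can recalculate 1 − (potassium area / lithium area) for true guanines only.

Peak height cannot identify X, because the little evidence available does not establish its relative strength. If the repeats leave the alignment uncertain, she should process a thymine version, where those peaks should disappear, and compare peak order instead of exact migration times.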